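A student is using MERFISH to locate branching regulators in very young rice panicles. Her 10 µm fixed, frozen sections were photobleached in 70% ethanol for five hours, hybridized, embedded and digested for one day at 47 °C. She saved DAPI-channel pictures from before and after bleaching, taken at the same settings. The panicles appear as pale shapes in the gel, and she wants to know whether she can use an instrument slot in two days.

**Must the shapes disappear first?**
No. They are probably cell walls, which survive protease, so awaiting transparency could waste usable slides.

**What should she do meanwhile?**
She should keep them at 37 °C in clearing buffer with no proteinase K.

**What decides whether she runs them?**
Fluorescence decides. That morning, she compares background with her saved pictures, bleaches another three hours if it is high, and stains with DAPI and PolyT. Reduced background and distinct nuclei mean she can proceed. Because this practice comes from wheat, she should verify known rice markers afterward.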